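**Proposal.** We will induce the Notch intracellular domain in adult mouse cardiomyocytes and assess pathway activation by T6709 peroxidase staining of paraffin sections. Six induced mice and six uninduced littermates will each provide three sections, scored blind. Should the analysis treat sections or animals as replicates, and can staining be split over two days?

**Review.** One antibody is being used across two states of a protein, which misleads if it sees only one state and the signal is read as a total. T6709 can do this, apparently favouring Notch-activated RBPJ and leaving resting heart nearly blank, so claims about presence or loss need a total-RBPJ antibody such as D10A4. Your endpoint, however, is activation, under conditions in which this clone is reported to stain strongly.

Keep T6709. Other labs' results are mixed, and your planned comparison will show whether it responds in your hands. Average the three sections to give one value per mouse, and stain three animals from each group on each day.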